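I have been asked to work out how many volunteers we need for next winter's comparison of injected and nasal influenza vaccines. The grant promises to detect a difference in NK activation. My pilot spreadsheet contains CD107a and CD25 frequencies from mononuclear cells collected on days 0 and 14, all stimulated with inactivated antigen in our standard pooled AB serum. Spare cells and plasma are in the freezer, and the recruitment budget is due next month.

Ordinarily I would calculate power from those marker changes, but the pool's influenza IgG already raises both at baseline, leaving little vaccine difference. I need better effect estimates first.

For antibodies, I'll measure CD107a on each volunteer's baseline cells with their day 0 versus day 14 plasma, keeping vaccines separate. A rise is plausible only after injection. For cellular change, I'll compare visits by IFN-γ in intact and protein G-depleted portions of one serum lot, grouped by cytomegalovirus status.

Labs disagree, even on the plasma effect's direction, so I'll confirm ours before calculating enrolment from those paired differences.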